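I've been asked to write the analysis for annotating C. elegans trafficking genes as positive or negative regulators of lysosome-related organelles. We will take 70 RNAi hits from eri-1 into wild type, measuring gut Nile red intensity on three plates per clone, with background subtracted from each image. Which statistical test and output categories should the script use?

A one-sided test is tempting, but it would borrow its direction from a system made unusually responsive. Direction is unsafe to borrow when extra responsiveness can alter both the severity of a disturbance and the places it touches. With eri-1, severe depletion might oppose partial depletion, or a neuronal role might oppose a gut one, although neither explanation is established. My script would then print "not confirmed" beside a large opposite effect.

Wild type isn't eri-1 scaled down: alongside many weakened hits, a few can reverse strongly, and they need their own category. I'll use two-sided tests on log2(knockdown/same-strain empty vector), request matched runs of both strains, and plot them against each other with the identity line and zero axes. The outputs will be retained, weakened, unresolved and reversed, with reversed meaning confidence intervals on opposite sides of zero. Those genes get flagged for an independent repeat, RNAi dilution in eri-1 to test depth, and then gut versus neuronal knockdown if needed. Their regulator field stays blank until we have checked a mutant or tissue-specific rescue.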